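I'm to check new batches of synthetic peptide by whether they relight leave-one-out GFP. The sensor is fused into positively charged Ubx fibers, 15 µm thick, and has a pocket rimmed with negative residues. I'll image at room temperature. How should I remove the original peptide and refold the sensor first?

I'm treating the fiber as a mere holder. Yet any large surface offers weak contacts that can add up to a firm grip. Wipes used to collect salmon mucus make one immune protein read low, probably by holding on to it.

Here the emptied pocket's negative rim appears to stick to positive Ubx once the acid is neutralized. Fresh peptide couldn't enter, and I'd reject good batches.

Salt should screen that attraction, and the known working range is 1.0–1.25 M NaCl during both stripping and refolding. At 0.5 M sensing doesn't return, and at 1.5 M background hides it. I'll strip in 100 mM glycine-HCl, pH 2.0, then wash three times in 100 mM sodium phosphate, pH 8.0, with 1.25 M NaCl in both.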